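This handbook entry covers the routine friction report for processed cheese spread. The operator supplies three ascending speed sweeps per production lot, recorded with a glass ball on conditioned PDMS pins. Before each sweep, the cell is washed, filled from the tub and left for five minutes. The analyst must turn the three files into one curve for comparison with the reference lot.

Most people would simply average the three files, and here that is correct.

1. Confirm the refills in the log. Averaging misleads when one portion is swept repeatedly, because sliding may release fat that lowers later friction. Here, every sweep starts on unused cheese.
2. Keep all three sweeps, since each is the first on its portion.
3. Calculate the mean friction coefficient and standard deviation at each speed to show variation between portions.
4. Compare with a reference measured identically, so that handling does not account for any difference.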